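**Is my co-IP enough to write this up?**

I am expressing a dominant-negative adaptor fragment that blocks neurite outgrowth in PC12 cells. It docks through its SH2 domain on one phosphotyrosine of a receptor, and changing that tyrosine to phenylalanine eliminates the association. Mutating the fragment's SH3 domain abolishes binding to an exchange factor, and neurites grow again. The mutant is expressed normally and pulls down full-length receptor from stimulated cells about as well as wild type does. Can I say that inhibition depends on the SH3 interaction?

Yes, your controls support that reading. The thing to ask about a co-IP like this is whether something else could keep the receptor bound if the contact you care about had failed. That can happen when a fragment binds two regions of its target. You would then delete each region in turn and compare wild type with mutant on what remained.

Your phenylalanine substitution already answers the question. The association depends on one docking site, so receptor in the mutant's precipitate means that docking still works. Cutting the receptor into pieces would add nothing to this control.

Go ahead and assemble the figure with the expression blot, the receptor and exchange factor pull-downs, and the outgrowth measurements, all using the same fragment constructs. You could write: "The SH3 mutation relieved inhibition and abolished exchange factor binding while preserving receptor association, supporting a requirement for the SH3 interaction." Avoid claiming identical affinity or direct binding to the exchange factor, because pull-downs from overexpressing cells cannot establish either.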